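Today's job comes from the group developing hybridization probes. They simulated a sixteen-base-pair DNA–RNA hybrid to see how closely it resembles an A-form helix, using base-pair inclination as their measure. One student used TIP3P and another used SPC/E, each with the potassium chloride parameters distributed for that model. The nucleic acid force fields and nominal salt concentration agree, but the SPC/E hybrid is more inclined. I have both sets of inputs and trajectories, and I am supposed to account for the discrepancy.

My first instinct is to compare hydration, but the students also used different ions. In plain RNA duplexes, the potassium that accompanies SPC/E tends to crowd the major groove and phosphates more, and seems responsible for most of the added inclination. Matching the molarity does nothing to guarantee matching occupancy. The evidence is sparse even for RNA, so for a hybrid I must treat this as a hypothesis.

Could I just raise the salt and see whether anything moves? A flat response would prove little, as inclination can level off at a value that still depends on the ion model. I have to change that model directly.

First, I'll build a two-by-two grid of waters and ion sets. The two unconventional cells are for diagnosis only.

Second, I'll make box dimensions and ion numbers agree across the grid, rerunning the originals if necessary. Two people built these, and box size alone can change contact counts considerably.

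Third, I'll average inclination across the inner twelve pairs. End-to-end length would mostly add trouble from fraying. I'll start with about a microsecond per run and let the scatter between replicates tell me whether that suffices.

Fourth, I'll call SPC/E A and TIP3P B, listing water before ions. I compute d₁ = I(A,A) − I(A,B) and d₂ = I(B,A) − I(B,B). The ions account for (d₁ + d₂)/2, and the water accounts for I(A,A) − I(B,B) minus that amount. Should d₁ and d₂ differ beyond the scatter, I'll say the two factors interact.

Fifth, I'll plot how far each K⁺ lies from its closest nucleic acid atom and count the populations bounded by the troughs. I expect troughs around 3.5 and 6.3 Å, but will read off my own.

If higher occupancy and higher inclination both move with the SPC/E ions, I can tell the group that ions drive that part of the discrepancy. Deciding which simulation is more realistic will take experimental data.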